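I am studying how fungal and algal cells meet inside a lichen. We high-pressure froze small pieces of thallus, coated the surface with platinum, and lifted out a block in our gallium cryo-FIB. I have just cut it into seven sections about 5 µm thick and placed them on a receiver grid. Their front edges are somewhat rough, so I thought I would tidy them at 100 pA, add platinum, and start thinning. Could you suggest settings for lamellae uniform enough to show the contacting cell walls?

Put platinum on the tops of the sections before you tidy their edges. Slicing exposed new surfaces that the block's coating never touched. If the polishing beam enters through such a surface, its irregularities probably become grooves in the leading face, even at 100 pA. Platinum laid over those grooves is uneven, and its gaps produce curtains, which are thickness streaks that could obscure your cell walls. Coating the rough face directly also leaves gaps, even if you deposit straight onto it.

Work in this order.

1. Make sure that all seven sections are firmly attached.
2. Face the grid squarely toward the gas injector and cap the tops with organometallic platinum for around 20 seconds.
3. Bring the grid perpendicular to the ion beam. Polish each leading face through the cap, using a cleaning cross-section at 30 kV and 1 nA with a depth setting of around 4 µm.
4. Examine the faces. If you see grooves, check the cap before reducing the current.
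5. Go back to a milling angle of about 10° and coat the faces for around 60 seconds.
6. Use 1 nA to reach 2 µm, 0.5 nA to reach 1.4 µm, 0.3 nA to reach 800 nm, and 0.1 nA to reach 500 nm.
7. Complete the thinning to 150–200 nm at 50 pA, with a 0.4–0.8° overtilt to even out the rear.

This approach rests on qualitative observations in plant roots and has not worked equally well in every lab, so try it on an expendable lichen section. Tune the deposition times until the cap survives polishing and a little front coating survives thinning. Cryo-TEM should show a continuous platinum band, while streaks that begin at holes in it point to faulty face preparation or coating. Check the ice too, because none of this repairs poor vitrification.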